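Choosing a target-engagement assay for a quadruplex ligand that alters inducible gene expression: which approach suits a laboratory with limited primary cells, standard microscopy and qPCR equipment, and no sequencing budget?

I'd use BG4 immunofluorescence, paired with RT-qPCR from parallel wells. It needs only 10,000 to 20,000 cells per well in a glass-bottomed 96-well plate and a fluorescence microscope with a 60x objective.

Compare vehicle and ligand with and without the stimulus, since induction itself can change G4 levels. Judge stabilization mainly from the unstimulated pair, in case your stimulus prevents the BG4 increase, as LPS can with pyridostatin in macrophages. Use three doses around the one that alters expression, with pyridostatin (10 µM, up to 24 hours) as a positive control, plus DNase and no-BG4 controls. Fix in 4% paraformaldehyde for 10 minutes and score at least 100 nuclei per condition across three donors. Optimize on a cell line to spare your primary cells.

This supports global stabilization, but cannot establish binding at your gene. Other methods suit narrower questions.

- BG4 CUT&Tag with qPCR is the best addition for a particular promoter, using roughly 100,000 cells, though the readout needs validating against positive and negative loci.
- BG4 ChIP-qPCR is better established, and preferable if a cell line reproduces the response and supplies millions of cells.
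- A reporter comparing normal and G4-disrupted promoters best tests whether the effect requires that structure.

If staining stays flat even without the stimulus, check that your ligand doesn't displace BG4 from a folded oligonucleotide before concluding that it is inactive.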